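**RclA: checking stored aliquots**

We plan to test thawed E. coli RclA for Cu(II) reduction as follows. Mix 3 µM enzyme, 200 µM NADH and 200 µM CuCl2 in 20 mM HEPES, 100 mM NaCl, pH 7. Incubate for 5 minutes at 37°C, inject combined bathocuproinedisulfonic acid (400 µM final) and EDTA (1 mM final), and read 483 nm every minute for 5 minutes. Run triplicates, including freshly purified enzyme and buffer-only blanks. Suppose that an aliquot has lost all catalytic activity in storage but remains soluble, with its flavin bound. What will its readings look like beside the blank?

Let's start with what absorbs at 483 nm: mainly Cu(I) bound by two BCS molecules, whatever reduced the copper. With dead enzyme, we reach the injection with nearly all our NADH and Cu(II) remaining, because their direct reaction is slow.

Could BCS then create the signal itself? It stabilises Cu(I), making Cu(II) a much stronger oxidant, so with BCS alone we would expect leftover NADH to generate colour. But we add EDTA simultaneously, at fivefold excess over copper. It binds Cu(II) rapidly and very tightly, leaving too little available for appreciable reduction in five minutes. Any leak would appear as an upward drift, also seen in a blank with buffer replacing enzyme.

What does the dead protein contribute? Its 3 µM flavin absorbs roughly 0.02 per centimetre. Its cysteines might reduce a few micromolar copper once, adding some hundredths, perhaps 0.1. For scale, just 50 µM Cu(I) from turnover would give about 0.65.

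So we expect low, essentially flat readings, at or slightly above the blank and well below fresh enzyme. The assay should correctly show this aliquot as inactive.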